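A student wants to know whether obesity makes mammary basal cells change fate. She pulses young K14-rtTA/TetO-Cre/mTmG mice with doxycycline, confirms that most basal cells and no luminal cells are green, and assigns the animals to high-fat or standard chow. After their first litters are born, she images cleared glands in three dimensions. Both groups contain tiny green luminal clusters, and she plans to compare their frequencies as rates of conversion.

Question 1. What is the leading explanation for the clusters?

They probably reflect driver leak. K14-rtTA/TetO-Cre can recombine the reporter in luminal cells during pregnancy with no doxycycline present. Her earlier check came before this could happen. Negative K14 staining would not help either, because a brief burst of Cre leaves a permanent mark.

Question 2. What comparison does she need?

Each diet needs its own never-induced group, carrying all three transgenes and collected at the same time after the first birth. She should count luminal clones per epithelial volume in each mouse and calculate, within each diet, the induced mean minus the never-induced mean. Otherwise a difference in leak could pass for a dietary effect on fate. The leak has only been described qualitatively, so she cannot borrow a rate.

Question 3. Would an excess prove conversion?

No, because the pulse may have marked a few overlooked luminal cells. Green basal neighbors also say little when most basal cells are green. She should label luminal cells almost completely in another cohort and test for dilution, excluding expansion of luminal cells that escaped labeling.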